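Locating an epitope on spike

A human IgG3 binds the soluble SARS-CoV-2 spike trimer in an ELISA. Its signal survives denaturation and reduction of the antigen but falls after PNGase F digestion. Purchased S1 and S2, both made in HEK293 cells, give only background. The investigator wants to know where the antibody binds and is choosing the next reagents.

Test the N-terminal and receptor-binding domains individually, even though S1, which contains both, was negative. An antibody can miss a subunit yet bind one of its domains as strongly as the trimer, even with a shared expression host. How often this happens, and why, is unknown, so check directly.

Titrate the antibody, still as IgG3, against both domains, S1, S2 and the trimer side by side. Include two control antibodies per domain where possible, remembering that each vouches only for its own epitope.

If a domain binds, remove each of its N-linked sites separately, including those carrying complex glycans. Divide each mutant's area under the titration curve by the wild-type area. Ratios well below one identify candidate contacts.

Next, repeat those knockouts, singly and together, in the soluble trimer, and test a construct lacking the region. Unchanged binding means that the fragment result may be incidental or that other sites compensate. Until confirmation, report only binding to the isolated domain and a probable glycan contact. If no domain binds, map directly in the trimer.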